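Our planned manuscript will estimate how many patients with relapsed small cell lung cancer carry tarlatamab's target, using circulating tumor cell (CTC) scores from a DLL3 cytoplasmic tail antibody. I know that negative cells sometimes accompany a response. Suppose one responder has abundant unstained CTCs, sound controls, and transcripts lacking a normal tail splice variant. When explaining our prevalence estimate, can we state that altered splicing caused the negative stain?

You can call it the probable cause, but go no further. Consider how a positive count arises.

A cell stains when it makes DLL3 and that protein presents a detectable tail epitope. Ignoring background, the stained fraction is f = p × d, where p is the fraction making DLL3 and d is the share of those with a detectable tail. Equating f with target prevalence assumes that d is close to one, although tarlatamab binds the extracellular domain. Control lines cannot establish d in a patient.

Low scores usually precede progression, but tumors can respond despite abundant negative CTCs. Your supposed RNA result favors a small d, with splicing disrupting the tail and sparing the drug's site, over a small p in blood with richer expression in deposits.

To distinguish them, stain split aliquots with tail and validated extracellular antibodies, including positive and negative lines. Extracellular signal alone would show that the tail stain missed DLL3.

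Write "cytoplasmic epitope not detected, probably owing to altered splicing", and present your figure as the prevalence of tail staining until you have checked the outer domain.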